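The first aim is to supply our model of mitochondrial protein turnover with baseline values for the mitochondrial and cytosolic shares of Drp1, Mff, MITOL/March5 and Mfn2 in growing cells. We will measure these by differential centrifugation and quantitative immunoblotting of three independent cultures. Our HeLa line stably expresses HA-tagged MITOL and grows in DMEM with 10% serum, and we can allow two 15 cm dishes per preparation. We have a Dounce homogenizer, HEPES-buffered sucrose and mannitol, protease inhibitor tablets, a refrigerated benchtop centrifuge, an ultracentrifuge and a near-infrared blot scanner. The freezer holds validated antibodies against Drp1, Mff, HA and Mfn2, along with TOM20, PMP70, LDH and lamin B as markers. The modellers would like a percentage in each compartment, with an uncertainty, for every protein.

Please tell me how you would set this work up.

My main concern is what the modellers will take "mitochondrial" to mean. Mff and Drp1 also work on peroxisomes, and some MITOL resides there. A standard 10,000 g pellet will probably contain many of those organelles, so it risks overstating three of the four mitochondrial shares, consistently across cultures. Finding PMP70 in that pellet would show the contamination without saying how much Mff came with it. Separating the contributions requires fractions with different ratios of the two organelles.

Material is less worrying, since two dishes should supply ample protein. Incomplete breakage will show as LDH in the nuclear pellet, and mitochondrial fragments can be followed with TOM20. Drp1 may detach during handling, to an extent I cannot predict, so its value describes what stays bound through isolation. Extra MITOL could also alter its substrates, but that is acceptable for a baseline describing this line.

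The word "cytosolic" deserves the same scrutiny: was everything in the supernatant soluble before the cells broke? One would expect a multi-pass protein to stay put, and only limited experimental evidence with tagged MITOL suggests otherwise. It can enter the supernatant during fractionation while TOM20 pellets cleanly, possibly because the extracting ATPase p97 remains active.

I would split each harvest and Dounce on ice with either 10 µM of the p97 inhibitor NMS-873 or vehicle in the buffer. Clear at 800 g, then collect mitochondria-rich and peroxisome-rich pellets at 3,000 g and 100,000 g. Blot equal cell equivalents of input and every fraction with your markers. Less soluble MITOL with inhibitor would suggest release after lysis. Since that remedy is unproven, also stain intact cells for HA and TOM20.

Report means and standard deviations across the three cultures, describing the pellets as enriched fractions. Soluble MITOL should enter the model as cytosolic only if the images support a dispersed pool.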